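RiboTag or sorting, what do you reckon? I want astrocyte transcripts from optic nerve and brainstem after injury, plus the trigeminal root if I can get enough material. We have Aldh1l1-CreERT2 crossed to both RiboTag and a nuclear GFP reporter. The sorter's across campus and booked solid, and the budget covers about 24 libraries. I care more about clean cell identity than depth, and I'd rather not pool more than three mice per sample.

I'd use RiboTag. You can freeze tissue as it comes, skip the sorter and avoid the poor recovery of nuclei from tiny, myelinated samples.

The catch is that both methods only report where Cre was active. Aldh1l1-CreERT2 can label peripheral glia, and the trigeminal root has astrocytes only on its central side, so you could pull down Schwann cell transcripts too. First stain injured and sham sections for HA with SOX9 and SOX10. If the peripheral side is labeled, trim to the central segment or use RNAscope for the root. Finish tamoxifen two to three weeks before injury.

I'd spend 16 libraries on optic nerve and brainstem, injured and sham, with four replicates each. Use the other eight for two inputs per group to gauge background. One mouse should do for brainstem, while optic nerve will probably need three. The root earns those eight only if its pilot is clean, in which case check inputs by qPCR.

Homogenize in about 0.5 mL of buffer with 100 µg/mL cycloheximide and RNase inhibitor, clear it and save 5% as input. Incubate cold with 3 to 5 µg anti-HA for four hours, add protein G beads overnight and wash three times in 300 mM KCl. Use one low-input kit throughout, aiming for at least 1 ng RNA and 25 million reads.

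Pilot your smallest sample beside a Cre-negative control, looking for Slc1a3 and Sox9 enrichment and depletion of Mbp, Aif1 and Mpz. Gfap won't settle identity, because Schwann cells express it too.

If background stays high, sort GFP nuclei from frozen tissue in one booking. Single-nucleus sequencing is best for separating mixed cell types, but would buy far fewer samples.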